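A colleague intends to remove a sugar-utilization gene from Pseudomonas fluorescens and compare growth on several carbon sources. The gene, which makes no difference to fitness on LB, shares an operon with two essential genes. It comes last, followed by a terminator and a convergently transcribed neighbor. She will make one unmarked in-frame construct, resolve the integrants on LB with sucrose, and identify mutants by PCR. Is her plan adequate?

Yes. A parallel cassette replacement is worth building when the target precedes essential genes, where bench experience at one P. aeruginosa locus shows that a dispensable gene can resist in-frame deletion. Her essential genes are transcribed before the target, and the transcript ends just after it. The deletion therefore removes nothing that drives an essential gene downstream, and the mutant has no growth handicap to make it scarce on her plates. She should make the single in-frame construct, confirm the mutant by PCR, and start the carbon-source comparison.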